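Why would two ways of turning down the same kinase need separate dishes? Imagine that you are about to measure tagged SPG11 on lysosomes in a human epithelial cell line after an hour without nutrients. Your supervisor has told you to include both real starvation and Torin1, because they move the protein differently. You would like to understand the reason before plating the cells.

Question 1. What differs, and why?

In cultured human cells, starvation increases Rag-dependent recruitment of AP-5/SPG11/SPG15, while Torin1 or rapamycin drives the complex below its fed level. Starvation also releases mTORC1 from lysosomes, whereas the drugs leave it there. Why the complex leaves is unsettled: retained mTORC1 may obstruct its binding, or the drugs may change Rag nucleotide loading.

Question 2. Does the location of mTOR tell you where the complex is?

No, it is an unreliable guide. GDP-locked RagC brings mTOR and SPG15 to the same organelles, and clearing lysosomal mTOR by RAPTOR knockdown does not increase SPG15 recruitment.

Question 3. What should you set up?

One design serves under either explanation. Compare fed cells, cells in medium with 250 nM Torin1, and cells washed three times into PBS with calcium and magnesium, for 1 h at 37°C. Stain SPG11 together with mTOR, with LAMP1 in parallel. Count puncta at one threshold in at least 20 identically imaged cells per condition, in three replicates, and compare each treatment separately with the fed cells.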